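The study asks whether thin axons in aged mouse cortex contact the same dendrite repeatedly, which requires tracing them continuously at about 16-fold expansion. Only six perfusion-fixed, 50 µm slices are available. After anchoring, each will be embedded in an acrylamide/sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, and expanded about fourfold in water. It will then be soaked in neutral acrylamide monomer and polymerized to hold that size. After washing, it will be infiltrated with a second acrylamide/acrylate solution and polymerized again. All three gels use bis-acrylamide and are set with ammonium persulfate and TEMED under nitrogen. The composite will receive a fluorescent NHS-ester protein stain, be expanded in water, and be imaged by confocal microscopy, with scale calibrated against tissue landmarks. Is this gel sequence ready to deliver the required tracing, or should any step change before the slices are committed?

Repeated contacts can be assigned to one axon only if it is followed without a break, so local fidelity matters more here than the average expansion factor. Landmark calibration will correct for reaching fourteenfold instead of sixteenfold, but cannot repair a tear. Slices of 50 µm are thin enough for reagents to penetrate, and a general protein stain should outline densely packed processes, although the enlarged sample will need an objective with adequate working distance.

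Permanent crosslinks raise the question of whether the composite can swell a second time. Some iterative schemes cleave the earlier gels, but a sparsely crosslinked network can retain considerable extensibility after fourfold swelling, and 0.075% bis-acrylamide is sparse. The neutral gel is formed at the expanded size, so it starts unstretched. Further swelling is therefore plausible, provided the interpenetrating networks can rearrange with some independence.

That independence is not secured. Bis-acrylamide has two vinyl groups, and some molecules enter a gel through only one, leaving the other attached and reactive. Washing removes free monomer but cannot remove these pendant groups. Nitrogen prevents oxygen inhibition without guaranteeing that they are consumed. When the next solution polymerizes, its growing chains can incorporate them, bonding the new network to the old. This opportunity arises twice in the proposed sequence.

The added bonds would restrict swelling and concentrate strain wherever they are unevenly distributed. The gel could look intact and give a respectable overall expansion while thin axons were distorted, interrupted or left unresolved from their neighbours. Breaks would undercount repeated contacts, and mistaken joins could invent them. The chemistry makes this a credible risk, though its severity cannot be calculated from the recipe.

With only six slices, the sequence should change before they are used. Residual vinyl groups should be quenched after each of the first two polymerizations, for example with persulfate and TEMED in the absence of monomer, followed by washing. The revised sequence should first demonstrate adequate expansion and continuous axons in expendable, similarly fixed cortex.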